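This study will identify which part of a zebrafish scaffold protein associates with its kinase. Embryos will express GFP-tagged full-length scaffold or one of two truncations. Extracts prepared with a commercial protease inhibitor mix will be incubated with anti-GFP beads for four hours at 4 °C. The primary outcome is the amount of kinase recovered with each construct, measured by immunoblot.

Truncated baits can be selectively degraded in cold lysate, mimicking weak binding, because common inhibitor mixes largely spare the proteasome. We will therefore pilot 20 µg/mL fresh MG-132 against DMSO, since this dose has only limited support from mammalian lysate. Survival will be calculated as final divided by initial signal in whole reactions, including beads. If MG-132 improves survival, all extracts, controls and binding buffers will receive it alongside the mix. Kinase recovery will be compared only once survival is near one for every bait and the kinase, with incubation shortened if necessary.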